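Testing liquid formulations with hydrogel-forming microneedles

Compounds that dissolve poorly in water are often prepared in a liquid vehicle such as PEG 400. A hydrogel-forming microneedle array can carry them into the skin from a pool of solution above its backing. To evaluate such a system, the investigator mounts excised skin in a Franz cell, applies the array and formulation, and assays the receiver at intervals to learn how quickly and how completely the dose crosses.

The array conducts drug only after absorbing water from the skin, so it must remain inserted. A permeable weight seems sufficient, yet it can allow the needles to work free while still unswollen, leaving some replicates with no delivery. An adhesive border holds better but covers part of the backing.

The preferred restraint is a rigid open grid that forms part of the clamped cell. Attach the skin below a 0.5 mm spacer ring, support it on dental wax, and press the array into the central opening for 30 seconds. Lay the grid on the ring, position the donor above it, and clamp all the layers to the receiver. The ring accommodates swelling while the grid prevents lifting. Then introduce about 1 mL of liquid and seal the chamber.

Maintain sink conditions, sample within 15 minutes, and include controls lacking needles. Never interpret a zero without checking that the needles swelled and stayed in place. Since the evidence covers few materials, confirm the spacer height for each new array.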